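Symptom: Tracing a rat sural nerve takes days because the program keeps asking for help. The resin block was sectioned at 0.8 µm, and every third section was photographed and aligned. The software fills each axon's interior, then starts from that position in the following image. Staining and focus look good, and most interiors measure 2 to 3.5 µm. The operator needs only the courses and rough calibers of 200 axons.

Likely cause: The images are too far apart for axons under about 4 µm. Their interiors span few pixels, so small bends, shape changes or alignment errors can leave the inherited seed outside. Failures per step climb faster than the step count falls. Expect every third section to need nearly half again as many corrections as the full series. A calculation showing that tilt shifts an axon by less than its radius does not exclude this, because it assumes straight, regular tubes.

Remedy: Photograph and align the omitted sections, then trace at 0.8 µm, even for rough paths. Use grayscale images with about ten pixels across an axon, and draw circles by hand where interiors are too small to fill.

Confirmation: The size of the penalty is not well established across nerves and programs. Run the same representative axons through one short stretch using all, half and a third of the sections, and compare total stops over that length. Also inspect for path jumps and sudden area changes, which may never trigger a stop.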